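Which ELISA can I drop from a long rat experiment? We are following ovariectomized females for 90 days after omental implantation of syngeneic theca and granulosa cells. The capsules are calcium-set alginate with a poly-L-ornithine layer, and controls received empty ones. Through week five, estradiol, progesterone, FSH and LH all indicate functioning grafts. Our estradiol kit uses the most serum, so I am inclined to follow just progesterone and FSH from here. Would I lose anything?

You would lose the assay most likely to change. In implants like yours, estradiol can begin a partial decline somewhere around days 40-60 while progesterone stays constant and both gonadotropins remain down. Necropsy may not alert you either, because the capsules can be unruptured and nearly free of fibrosis, with most cells alive.

Run estradiol every week until day 90, and protect the final month's samples especially. Some labs get lasting output from calcium gels, for instance as uncoated subcutaneous beads. The discrepancy is unexplained, so you have to check your preparation.

At the end, take the treated mean minus the empty-capsule mean at day 90 and divide by that same difference at day 30. A ratio around one means secretion was maintained. Plot each rat's course after day 40 too.

If estradiol drops with progesterone flat, look at the alginate before blaming luteinization. Use von Kossa staining to look for mineral, ideally in early explants as well. Next time, try strontium crosslinking beside calcium, each with empty controls. It may stop both calcification and decline, though support is limited and the mechanism unsettled.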